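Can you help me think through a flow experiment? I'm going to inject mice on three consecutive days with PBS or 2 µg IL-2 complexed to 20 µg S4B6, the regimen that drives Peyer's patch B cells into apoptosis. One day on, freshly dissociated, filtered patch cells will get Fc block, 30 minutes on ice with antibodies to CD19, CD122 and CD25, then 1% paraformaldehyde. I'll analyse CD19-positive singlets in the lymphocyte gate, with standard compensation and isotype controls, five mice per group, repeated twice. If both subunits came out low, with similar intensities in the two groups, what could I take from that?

I picture a B cell after three days of treatment, perhaps starting to die as it is released from the patch. If its membrane fails, it may bind antibody non-specifically. But that generally adds signal, and the lymphocyte gate removes many such cells. To produce matching low intensities, it would have to offset a real decrease almost exactly, which seems unlikely. Staining on ice and fixing afterwards leave little opportunity for further change.

Could the cell have internalised its receptors after meeting IL-2, or could the most responsive cells already be gone? Either might affect the treated group, but PBS cells experienced neither. A large receptor-rich population should still show up in those controls, although a rare one could be missed.

Provided the antibodies stain the expected CD19-negative cells, such as regulatory T cells for CD25 and NK cells for CD122, I would conclude that most Peyer's patch B cells carry little of either subunit and show no sustained upregulation one day after treatment. That favours an indirect cause of their apoptosis, through other IL-2-responsive cells, though it doesn't exclude signalling through a few receptors or an earlier, transient rise.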